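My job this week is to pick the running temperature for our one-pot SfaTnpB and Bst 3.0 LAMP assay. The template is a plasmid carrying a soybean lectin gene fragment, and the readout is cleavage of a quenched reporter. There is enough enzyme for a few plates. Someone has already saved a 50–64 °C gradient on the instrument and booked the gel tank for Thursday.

That gradient is centred roughly ten degrees too high. Repeated reporter cutting makes even invisible amounts of amplicon detectable, so I can give up yield to protect the nuclease. Its stand-alone activity at 55 °C only marks my upper bound. I will reprogram for 42–54 °C in two-degree increments and compare full-mix fluorescence with matched blanks, disregarding ladders. If primers or polymerase hamper cleavage, I will lower them before retesting. My tentative bet is 48 °C, but consistent detection of the most dilute plasmid, with quiet blanks, will settle it.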